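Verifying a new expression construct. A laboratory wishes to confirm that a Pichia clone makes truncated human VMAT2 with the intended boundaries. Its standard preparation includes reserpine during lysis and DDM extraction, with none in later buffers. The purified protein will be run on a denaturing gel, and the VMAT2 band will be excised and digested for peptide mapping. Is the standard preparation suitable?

It is. The timing of reserpine matters when the aim is a bound structure, because extraction-only treatment sends some of this protein into a host oxidase complex that is recovered empty. Such work requires a dose after purification and a direct test of occupancy, particularly as laboratories report differing outcomes.

Peptide mapping, however, destroys the binding site, and the transporter yields the same peptides whether or not it held this noncovalent drug. More reserpine would contribute nothing. Purify as usual, digest the band and compare the peptides with the intended construct.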